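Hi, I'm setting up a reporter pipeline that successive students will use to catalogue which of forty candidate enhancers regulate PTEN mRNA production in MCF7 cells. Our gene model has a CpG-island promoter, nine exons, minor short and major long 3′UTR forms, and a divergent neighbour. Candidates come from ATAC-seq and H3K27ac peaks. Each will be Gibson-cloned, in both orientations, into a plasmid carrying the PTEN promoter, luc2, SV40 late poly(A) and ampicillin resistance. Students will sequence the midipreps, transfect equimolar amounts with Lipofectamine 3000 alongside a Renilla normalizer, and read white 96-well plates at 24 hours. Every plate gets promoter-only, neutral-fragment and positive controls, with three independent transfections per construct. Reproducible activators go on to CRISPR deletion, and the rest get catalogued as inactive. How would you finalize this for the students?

The label "inactive" is where I see most at stake, because CRISPR will catch false positives while nobody will revisit the negatives. I therefore want to know whether anything in the construct could hide a real regulator.

Lipofectamine and plasmid DNA can provoke stress responses, and the bacterial backbone can initiate stray transcription, but the promoter-only and neutral-fragment controls share those effects. Renilla could compete for transcription factors, although the positive control should expose serious compression. Using the PTEN promoter addresses promoter compatibility, and the divergent neighbour matters mainly when interpreting later deletions.

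The SV40 late poly(A) signal gives me more pause. Besides ending the transcript, it makes cleavage and polyadenylation very efficient. Mature mRNA production depends on that processing as well as on initiation, and PTEN's minor short and major long forms suggest that its proximal site is often bypassed. An enhancer could increase cleavage there by influencing the processing factors that accompany the polymerase. With SV40 already processing nearly every transcript, such an enhancer might barely change luciferase, despite altering the amount or form of PTEN mRNA in cells. Both orientations would agree, and a conventional positive control would still work, so nothing on the plate would warn the students.

Inserting the entire long 3′UTR would bring in stability and translation effects. A compact fragment containing the proximal site and its flanking processing elements is a cleaner test, provided no strong poly(A) signal downstream rescues the readthrough.

I would finalize the pipeline with two changes. First, test every candidate in both the SV40 vector and a matched vector using PTEN's proximal poly(A) region, each normalized to its own promoter-only control, and advance activators from either. Second, record the remainder as "no activation detected in these reporters", since plasmids cannot reproduce native chromatin or distance. I am unsure how many candidates act through processing, but reasonably confident that SV40 alone risks leaving a lasting blind spot in the catalogue.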